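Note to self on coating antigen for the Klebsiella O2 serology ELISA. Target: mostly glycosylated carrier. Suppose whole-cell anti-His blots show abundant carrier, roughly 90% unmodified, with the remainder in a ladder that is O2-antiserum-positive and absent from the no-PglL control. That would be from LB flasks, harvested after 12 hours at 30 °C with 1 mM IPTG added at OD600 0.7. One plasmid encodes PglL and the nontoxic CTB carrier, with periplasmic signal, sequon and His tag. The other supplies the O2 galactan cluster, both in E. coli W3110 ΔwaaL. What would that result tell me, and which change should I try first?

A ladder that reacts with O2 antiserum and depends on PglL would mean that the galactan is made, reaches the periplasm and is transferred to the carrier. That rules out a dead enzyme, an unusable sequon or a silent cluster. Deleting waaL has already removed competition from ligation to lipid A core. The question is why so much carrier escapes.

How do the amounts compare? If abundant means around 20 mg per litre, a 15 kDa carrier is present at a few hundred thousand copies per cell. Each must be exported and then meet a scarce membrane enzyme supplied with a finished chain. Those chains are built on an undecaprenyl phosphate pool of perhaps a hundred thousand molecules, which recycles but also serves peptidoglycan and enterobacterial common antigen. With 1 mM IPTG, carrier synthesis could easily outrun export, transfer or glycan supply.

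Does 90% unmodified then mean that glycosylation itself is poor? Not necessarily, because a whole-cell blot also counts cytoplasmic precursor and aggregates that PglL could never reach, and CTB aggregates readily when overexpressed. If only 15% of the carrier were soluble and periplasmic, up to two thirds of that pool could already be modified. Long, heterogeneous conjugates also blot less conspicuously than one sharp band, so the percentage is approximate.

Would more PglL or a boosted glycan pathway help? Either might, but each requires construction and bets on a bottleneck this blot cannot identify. Could the host itself be the obstacle, even without WaaL? No further arithmetic would answer that, and the useful lead is purely empirical. K-12 strains make no O-antigen, yet retain most of the genes for it. For O2 galactan transferred to CTB by PglL, removing the five from wbbH through wbbL can raise the modified share from a small minority to most of the carrier, and raise sugar yield as well. Their products might disturb lipid-linked intermediates, although neither the cause nor the responsible gene is established. Support for this is limited, and other enzyme and glycan combinations can do well without the deletion, but this combination is the one I would be using.

I would read the result as a functioning pathway with possible host interference, and make that deletion first, using lambda Red in the ΔwaaL strain and keeping wecA for initiation. To test it, I would induce both strains with 1 mM IPTG at OD600 0.7 for twelve hours at 30 °C and compare ladder over total carrier on an unsaturated blot. I would also check that purified conjugate sugar per litre rises before adopting the new host.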